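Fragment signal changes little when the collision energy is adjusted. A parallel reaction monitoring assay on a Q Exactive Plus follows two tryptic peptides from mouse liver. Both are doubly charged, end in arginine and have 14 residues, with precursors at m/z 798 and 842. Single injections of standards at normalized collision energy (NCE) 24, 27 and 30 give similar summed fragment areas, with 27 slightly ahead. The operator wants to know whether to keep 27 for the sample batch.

Keeping NCE 27 is reasonable, subject to the routine checks below.

A search around 27 can mislead when the targets are short, doubly charged, arginine-terminated peptides of about seven to nine residues near m/z 400-460. These appear to cleave so readily that customary energies destroy their useful fragments. They usually favor a direct collision energy (CE) of 10-12, about half the converted value, and need a series that begins at the instrument minimum of 10.

The present targets have 14 residues and lie near m/z 800 or above. Peptides of this size need more energy, and tuning may gain nothing over the default. The shallow maximum at 27 can be read at face value, with no need to work upward from the minimum.

1. Plot the areas of about ten of the strongest fragments at each setting, both individually and as a total. Check that the total does not conceal a useful ion with a different preference.
2. Inject the liver digest and inspect those fragments for interference. Select a clean quantifier, even if it is not the most intense ion.
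3. Read the energy from that quantifier's curve. Keep 27 unless another value is clearly better, and widen the range only if the ion is still gaining at one end.
4. Confirm that the qualifiers are strong enough for ion ratio checks.
5. Inject NCE 27 in triplicate, along with triplicates of any competing setting. If the difference falls within the replicate scatter, run the batch at 27.

Should direct CE be wanted later, measure it in a separate series instead of converting the NCE value. Roughly 25-28 is a sensible place to center that series for peptides of this size, although the range has little data behind it and needs confirming locally.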